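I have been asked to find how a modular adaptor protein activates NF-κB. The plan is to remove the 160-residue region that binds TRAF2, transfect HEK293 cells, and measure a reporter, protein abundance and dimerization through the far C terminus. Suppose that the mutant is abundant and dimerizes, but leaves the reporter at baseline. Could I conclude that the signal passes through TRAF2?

I would be making one big cut and assuming that its effects stop at its edges. They needn't. A large deletion can silence a segment next door whose sequence is untouched, possibly by changing its conformation, though that is unproven.

Here the signaling element might sit beside the TRAF2 region. Neither a strong band nor dimerization far away would reveal its failure, and I would credit both the wrong region and the wrong partner. All I could report is an inactive mutant.

To say more, I'll cover the 160 residues and both flanks with gapless deletions of 10 to 25 residues, and truncate the same isoform from both ends. A small deletion inside the region that kills signaling would support the original assignment. If only a flanking one does, and a fragment carrying that flank works without the region, the activity belongs to the flank.

I'll then refill any essential gap with scrambled sequence of equal length, scoring signaling and dimerization separately. An activity that returns probably needs only spacing there. After that I'll test several small mutations that break different TRAF2 contacts, confirm lost binding, and see whether signaling survives.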